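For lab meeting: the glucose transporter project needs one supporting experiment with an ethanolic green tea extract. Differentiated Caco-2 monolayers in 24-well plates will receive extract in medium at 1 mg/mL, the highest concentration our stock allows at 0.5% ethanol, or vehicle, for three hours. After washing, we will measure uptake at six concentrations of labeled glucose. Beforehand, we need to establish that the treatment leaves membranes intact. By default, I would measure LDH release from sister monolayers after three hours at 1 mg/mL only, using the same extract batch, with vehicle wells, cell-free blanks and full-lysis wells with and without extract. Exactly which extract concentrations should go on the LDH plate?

We need to know whether membranes survive the one treatment used in the uptake experiment, which is 1 mg/mL for three hours. The six concentrations there are of glucose, so they create no need for an extract series. Going higher would raise the ethanol and test an exposure we will never use, while going lower would locate a toxicity threshold that we only need if this dose fails.

Next we ask whether LDH can report damage in this mixture. The assay relies on released enzyme staying active and on the signal coming only from that enzyme. Green tea extract threatens both, because its polyphenols can bind and inhibit proteins, and they are colored and can reduce tetrazolium reagents directly. Our cell-free blanks, with extract matched to the wells they correct, deal with the added signal. Inhibition is more dangerous, since leaky cells could look intact, but our full-lysis wells with and without extract test for it at exactly the concentration that matters.

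Would a dilution series protect us further? It might reveal release at a lower dose that is masked at the top, but the lysis pair already tests for masking more directly. And a clean result at 0.1 mg/mL could never establish that membranes are intact at 1 mg/mL. The vehicle wells cover the ethanol, and sister monolayers with the same extract batch cover differences in differentiation and extract composition.

So we put just two extract concentrations on the plate, zero (0.5% ethanol vehicle) and 1 mg/mL, with the blanks and lysis wells as planned. We lyse the paired controls at the start, so that released LDH spends the same three hours with the extract. If their blank-corrected signals agree, there is little risk that low release is hiding damage. If the extract substantially suppresses the signal, we switch to dye exclusion on washed monolayers at the same dose.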